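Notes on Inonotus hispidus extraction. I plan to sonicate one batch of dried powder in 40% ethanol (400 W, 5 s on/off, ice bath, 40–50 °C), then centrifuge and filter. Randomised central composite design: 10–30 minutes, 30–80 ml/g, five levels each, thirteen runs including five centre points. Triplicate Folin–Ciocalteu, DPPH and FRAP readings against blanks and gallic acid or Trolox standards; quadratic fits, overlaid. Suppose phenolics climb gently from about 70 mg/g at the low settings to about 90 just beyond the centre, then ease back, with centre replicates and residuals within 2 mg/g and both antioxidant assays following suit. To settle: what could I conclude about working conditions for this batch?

For this batch, I could adopt the fitted maximum, a little beyond 20 minutes and 55 ml/g, and expect about 90 mg gallic acid equivalents per gram, with antioxidant activity also near its best.

The rise of 20 mg/g is about ten times the scatter, and the small residuals show that the quadratic describes the data well. Yield turns over inside the tested range, so the optimum is bracketed. Randomisation guards against drift between runs, and DPPH and FRAP favour the same region, so no compromise between responses is needed. Because the peak is gentle, small departures in time or solvent volume should cost little under these solvent, power and temperature settings.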